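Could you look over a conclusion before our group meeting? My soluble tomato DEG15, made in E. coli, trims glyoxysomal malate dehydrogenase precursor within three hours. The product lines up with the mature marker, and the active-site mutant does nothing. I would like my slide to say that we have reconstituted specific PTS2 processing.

Your only substrate is malate dehydrogenase, whose junction even unrelated proteases cut correctly. The mutant implicates DEG15, but DEG15 acting as a general protease would give the same result.

Hold the claim and repeat with fresh enzyme on thiolase and glyoxysomal citrate synthase precursors. Both must give distinct mature-sized bands that are missing from buffer and mutant lanes. Bacterial enzyme may fail even with calcium and calmodulin. The assay is not yet validated, so check cleavability with plant-derived dimer if you can. For now, your slide can say "proteolytically active".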